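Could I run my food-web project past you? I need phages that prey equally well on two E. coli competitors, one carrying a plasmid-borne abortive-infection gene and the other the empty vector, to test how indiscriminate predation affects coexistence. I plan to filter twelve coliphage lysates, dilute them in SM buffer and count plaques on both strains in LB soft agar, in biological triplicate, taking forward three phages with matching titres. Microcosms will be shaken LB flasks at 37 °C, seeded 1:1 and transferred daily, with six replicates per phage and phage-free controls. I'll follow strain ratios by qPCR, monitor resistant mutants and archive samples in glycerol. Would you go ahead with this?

Much rests on what matching titres tell you. A plaque count measures how often a phage particle starts an infection that spreads enough to become visible, and says little about the yield of each infection. An abortive-infection system could cut an illustrative burst from 100 progeny to 20, or delay lysis, and still give almost the same number of plaques, only smaller. Your screen should reject strongly blocked phages but could pass partly restricted ones.

That difference matters in shaken flasks, where it compounds over successive infection cycles and daily transfers. Infected cells of both strains may die equally, yet the defended strain would return fewer phages to the shared pool. Predation pressure would then depend on strain composition, and you could attribute the resulting dynamics to indiscriminate predation when the defence was still active. Neither phage-free controls nor monitoring for resistant mutants would identify this.

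The other risks seem less serious. Any growth cost of the defence gene will appear in your phage-free controls, with the empty vector accounting for the backbone. Receptor mutants may sweep quickly in LB and carry one strain with them, but you are already watching for resistance. DNA from lysed cells can blur qPCR ratios, although daily dilution limits its accumulation, and your glycerol archive lets you check surprising results against viable cells.

I would go ahead with one change, which is to treat matching titres as a shortlist and choose the final three phages using one-step growth curves on each strain in LB at 37 °C. Require similar adsorption, latent period and progeny per adsorbed phage. I am confident that plaque counts alone cannot establish the equivalence you need, though I cannot say how many of your twelve phages will prove partly restricted.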